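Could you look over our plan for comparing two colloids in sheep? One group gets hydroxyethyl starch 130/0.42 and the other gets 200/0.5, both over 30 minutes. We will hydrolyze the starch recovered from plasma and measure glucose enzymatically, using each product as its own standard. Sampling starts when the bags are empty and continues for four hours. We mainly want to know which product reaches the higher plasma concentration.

Starch in the blood can already be more substituted than its infusate by the time the bag empties. For 130/0.42 in pigs, most of the shift is complete by then, and total-glucose measurements run about 15–30% above enzymatic ones over the following four hours, first sample included. Enzymes detect only unsubstituted units, so unequal shifts could distort your ranking despite the matched standards.

Base the comparison on o-toluidine, which measures substituted and unsubstituted glucose together. Put plasma and both sets of standards through alkaline digestion with heat, ethanol precipitation, acid hydrolysis and neutralization, then apply both assays.

For each product, establish agreement with a spike into ice-cold blank sheep plasma, processed on the spot. If the spikes agree and your earliest samples don't, that supports a changed polymer, so do not normalize the gap away.

Calculate substitution as 1 − U/T, with U and T the unsubstituted and total glucose, and separate the change during infusion from what follows. The pig figures may not carry over to sheep or 200/0.5, so add draws at minutes 10 and 20.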